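A gut bacterium can grow happily in mildly acidic broth containing 100 mM phosphate. Add succinate, which by itself slightly helps growth, and the culture does badly. The buffer, possibly through ionic strength, changes the answer to the question being asked.

Likewise, a protein kept soluble with the detergent CHAPS can melt well below its published melting temperature, probably because detergent favours unfolding. An ageing test at body temperature then starts with partly unfolded material. In both cases, something plentiful and supposedly supportive seems to alter the result, perhaps through sheer abundance.

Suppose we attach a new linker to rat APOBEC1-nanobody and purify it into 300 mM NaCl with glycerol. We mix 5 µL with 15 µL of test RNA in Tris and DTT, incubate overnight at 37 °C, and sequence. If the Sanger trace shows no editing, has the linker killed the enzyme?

Our counterpart to the phosphate and detergent arrives with the protein. A fourfold dilution leaves 75 mM NaCl, enormously more than there is enzyme. It may loosen the enzyme's hold on RNA, and we could discard a perfectly good design.

Purified rat APOBEC1-nanobody can give no visible editing at that concentration, although it reaches about 25% overnight in low salt. Unlike the detergent problem, this isn't helped by cooling, since editing can also vanish at 25 °C. Indeed, cold saline serves as a reversible off switch during antibody targeting.

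Concentrate the stock until 2 µL in a 30 µL reaction supplies 1.2 µM enzyme. That gives 20 mM NaCl. Incubate for 16 hours at 37 °C, and because laboratories report mixed results, compare 20, 50, 75 and 150 mM before blaming the linker.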